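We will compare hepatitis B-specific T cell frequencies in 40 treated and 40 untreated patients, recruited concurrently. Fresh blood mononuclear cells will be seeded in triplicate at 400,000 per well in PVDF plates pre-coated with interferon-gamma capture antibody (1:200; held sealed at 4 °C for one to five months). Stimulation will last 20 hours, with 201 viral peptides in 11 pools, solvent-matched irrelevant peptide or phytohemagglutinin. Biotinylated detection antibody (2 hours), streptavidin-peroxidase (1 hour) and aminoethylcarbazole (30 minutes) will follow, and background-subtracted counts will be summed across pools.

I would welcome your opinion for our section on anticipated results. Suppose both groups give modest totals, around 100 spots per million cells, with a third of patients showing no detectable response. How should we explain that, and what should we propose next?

The natural reading is that circulating hepatitis B-specific T cells able to make interferon-gamma are scarce in both groups. That is expected in chronic infection, where prolonged antigen exposure exhausts or deletes these cells, and antiviral treatment usually restores function only partly. Totals near 100 spots per million, with a third of patients negative, are unremarkable for a direct ex vivo assay.

Could five months of plate storage have depressed the counts instead? The capture antibody would have to lose enough activity for spots to disappear altogether. Adsorbed antibody kept sealed and cold is generally stable, and because the assay counts secreting cells, a modest loss would mainly make spots fainter. Concurrent recruitment also spreads old and new plates across both groups, and a failed coating would show in the phytohemagglutinin wells. With those controls strongly positive, storage is an unlikely explanation for either the low totals or the similarity between groups.

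For the anticipated results, define positivity in advance against the irrelevant-peptide wells, and report responder proportions and the difference in totals with confidence intervals. A total of 100 per million is only about 40 spots across 11 pools, or three to four per well above background. Negative patients should therefore be described as below the detection limit, and a small treatment effect could go unresolved.

Next, propose roughly ten days of peptide-driven expansion to reveal rare cells that can still proliferate. Add HLA multimer staining with markers such as PD-1, alongside intracellular cytokine staining, to distinguish scarce cells from poorly functioning ones. Relate responses to each viral protein to surface antigen level, viral load and treatment duration.

The biological reading holds: you can present this outcome as weak peripheral responses typical of chronic hepatitis B, with no large difference associated with treatment.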